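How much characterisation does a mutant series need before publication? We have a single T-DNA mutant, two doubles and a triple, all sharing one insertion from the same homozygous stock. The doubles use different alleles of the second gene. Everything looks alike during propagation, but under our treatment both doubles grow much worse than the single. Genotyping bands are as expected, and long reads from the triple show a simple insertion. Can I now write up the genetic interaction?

Sequence the single and both doubles first. Your claim rests on those lines, and the triple cannot vouch for them.

A PCR-homozygous stock can contain several structures around one insertion, all giving identical bands. Every cross or single-plant selection may fix a different one. Tight linkage is no protection when the starting seed is already mixed, and a rearrangement may have no visible effect until you apply the treatment.

1. Identify the individual parent behind each line, and sample the generation you actually treated.
2. Collect long reads for each genotype and build a separate assembly of the locus. This matters most.
3. Inspect coverage across several hundred kilobases either side, because a duplication that outruns the reads can leave the junctions looking ordinary. Divide each window by the genome-wide median. Diploids give roughly 1 with no duplication, 1.5 with a heterozygous one and 2 with a homozygous one. Locate and orient any extra segment using split reads.
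4. Screen individuals from all lines and the original stock for any variant, by breakpoint PCR or a copy-number assay. Detection probability is 1 − (1 − p)^n for n random plants and frequency p, so 29 plants give about 95% for a type present in a tenth of the stock.
5. Put the original stock through your treatment and score each plant. Separate classes hint at hidden variation.
6. Remake the double with an independent allele of the shared gene, check that the phenotype returns, and test whether poor growth cosegregates with any variant. Your present doubles could agree simply because both inherited the same rearrangement.

How often relatives differ is unknown, as the evidence is limited to one locus. In the paper, give structures for the lines you examined and state that the flanks of any others are undetermined.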